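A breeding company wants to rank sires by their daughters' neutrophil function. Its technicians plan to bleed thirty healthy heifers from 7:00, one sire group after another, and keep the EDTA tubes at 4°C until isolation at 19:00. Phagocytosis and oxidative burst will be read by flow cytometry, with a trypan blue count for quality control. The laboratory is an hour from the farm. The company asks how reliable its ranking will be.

The telling detail is the twelve hours between the first bleed and isolation.

Question 1. Why does that interval threaten the ranking?

Answer. Refrigeration does not keep neutrophils healthy for a working day. A third or more may be apoptotic by evening, and burst falls from around six hours. The ranking could reflect survival in storage and bleeding order as well as function.

Question 2. What should the technicians do instead?

Answer. They should start isolating by 10:00. Subtracting 60 minutes for travel and 45 for packing, handover and a margin leaves 75 for bleeding. They need a driver and batches that fit this window, with sire groups mixed and delays recorded. Changing to ACD will not extend it.

Question 3. Would good trypan blue counts justify waiting?

Answer. No, because early apoptotic cells exclude the dye. Divide the neutrophils negative for both annexin V and propidium iodide by all neutrophils. As three hours is a provisional limit, test paired tubes immediately and at the longest delay, counting how many reach 80%.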